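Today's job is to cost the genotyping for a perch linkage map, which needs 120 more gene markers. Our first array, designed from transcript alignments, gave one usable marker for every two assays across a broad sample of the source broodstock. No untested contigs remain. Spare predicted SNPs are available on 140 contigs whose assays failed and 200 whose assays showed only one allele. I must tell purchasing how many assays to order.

These predictions arise from mismatches among reads, so a few faulty reads or one rare haplotype can create several unhelpful candidates along a contig. One monomorphic result therefore taints its neighbours, whereas assay failure is probably local.

Our overall yield would suggest 240 assays, leaving us short. I will retry the 140 failed contigs first, at fresh oligo sites, expecting about 70 markers. Monomorphic contigs should give two-thirds of our usual yield, so the remaining 50 need about 150 assays. I will budget 290 and pilot both groups, because that discount rests on little evidence.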